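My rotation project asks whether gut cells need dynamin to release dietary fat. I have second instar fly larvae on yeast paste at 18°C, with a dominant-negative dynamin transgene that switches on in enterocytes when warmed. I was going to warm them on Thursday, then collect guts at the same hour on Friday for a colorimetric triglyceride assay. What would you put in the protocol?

Collect on Thursday, about 6 hours after moving larvae onto food prewarmed to 29°C. The gut fills with droplets between 3 and 6 hours, but they dwindle by 24, so Friday's assay could miss the export defect entirely. A later failure of uptake is one possible reason. Warm driver-only controls alongside, and stagger the pools so each gets the same induction. The window is approximate, so check siblings with Nile red at 3, 6 and 9 hours. If staining is weak, investigate earlier times before extending the incubation.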